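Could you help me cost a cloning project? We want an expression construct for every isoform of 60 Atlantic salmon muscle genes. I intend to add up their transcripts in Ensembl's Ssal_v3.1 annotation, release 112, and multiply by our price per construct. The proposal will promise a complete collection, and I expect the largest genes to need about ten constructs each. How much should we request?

A quick sum would price every gene listed with ten transcripts as needing exactly ten constructs. Counts in that annotation end at ten, so those entries mean "at least ten", and your budget could fall short.

1. Make a frequency table of distinct transcripts per gene from the entire unfiltered GTF. Your 60 genes alone may not reveal the abrupt stop.
2. Flag the targets with ten, and state what fraction of the panel they represent.
3. Look up those targets in RefSeq, which may list additional transcripts worth cloning.
4. Calculate the cost as c × (T + n × e). Here c is the price per construct, T is the Ensembl total, n is the number of flagged genes, and e is an assumed average of extra isoforms for each. Ensembl's counts cannot supply e, so use the RefSeq entries as a rough guide and identify it as an allowance.

Neither database establishes how many isoforms the fish produces. Request the base cost plus that allowance, and promise a defined list of transcripts instead of a complete collection.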